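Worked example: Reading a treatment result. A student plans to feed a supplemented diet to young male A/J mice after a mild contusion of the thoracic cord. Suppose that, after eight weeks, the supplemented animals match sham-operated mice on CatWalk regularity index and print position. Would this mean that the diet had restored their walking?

Examine four-paw support and girdle support (time on both forepaws or both hindpaws alone) before crediting the diet. These detect the lasting injury in A/J males, whereas even untreated animals can match shams on regularity and print position. The shams' already poor gait probably hides the effect on print position, and possibly on regularity.

Compare both support measures across supplemented, untreated injured and sham A/J mice, check whether differences survive adjustment for walking speed, and consult Basso Mouse Scale scores. Judge the diet by whether it moves these outcomes toward sham values.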